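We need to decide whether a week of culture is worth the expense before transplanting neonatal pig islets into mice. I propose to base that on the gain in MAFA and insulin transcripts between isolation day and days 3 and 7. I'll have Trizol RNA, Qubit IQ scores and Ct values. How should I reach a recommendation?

Your comparator is isolation-day RNA, which in these islets should be presumed degraded, however reassuring its IQ. Such RNA amplifies poorly, on the limited evidence available, so culture could get credit for what is really better RNA.

Get Bioanalyzer RNA integrity numbers before making cDNA. Plot raw reference-gene Ct against them at equal input, and drop samples from the range where Ct rises. Compare only days of similar integrity. If isolation day fails, base your recommendation on what is gained between days 3 and 7.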